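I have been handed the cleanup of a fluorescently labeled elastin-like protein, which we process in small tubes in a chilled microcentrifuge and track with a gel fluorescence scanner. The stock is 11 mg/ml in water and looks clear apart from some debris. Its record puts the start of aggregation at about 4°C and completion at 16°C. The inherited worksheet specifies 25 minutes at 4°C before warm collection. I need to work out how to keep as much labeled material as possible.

I will be spinning right where aggregation starts, and clear liquid can hide early aggregates. Most protein should stay up, but 25 minutes could cost roughly a third, against a fifth for a brief run. Those estimates come from just one construct, so I will check mine.

I will compare 2 minutes with longer spins, scan both fractions, correct for volume and dilution, and divide pellet signal by total signal. The shortest spin that removes the debris wins. I will try this before urea, since 4 M could prevent warm collection altogether.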